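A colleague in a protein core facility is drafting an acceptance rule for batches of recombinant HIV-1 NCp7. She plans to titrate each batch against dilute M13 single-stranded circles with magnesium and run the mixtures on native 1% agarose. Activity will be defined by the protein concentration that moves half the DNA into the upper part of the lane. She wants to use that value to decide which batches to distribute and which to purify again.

The activity definition needs changing before it is used to judge batches. Functional NCp7 compacts these circles so that they migrate beyond free DNA. Signal high in the lane measures a separate aggregation step. Her rule could therefore reject good protein and accept defective protein: a zinc-free mutant aggregates DNA without accelerating it.

She should compare each batch with a trusted reference on 1 ng/µL circles, titrating through one protein per 8–10 nucleotides, or about 0.3–0.4 µM. Suitable conditions are 30 minutes at 37 °C in 20 mM Tris-HCl pH 7.4, 100 mM NaCl, 1 mM MgCl₂ and 1 mM DTT. Each gel needs identically incubated DNA without protein.

The quantity to plot against concentration is the extra distance travelled by the fast band. Smears and well signal belong in a separate column. Where they obscure the band, she should repeat with both components diluted together at one protein per 10 nucleotides.

She should set tolerances from repeat runs of the reference, and release batches that reach a matching forward shift at a comparable concentration.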